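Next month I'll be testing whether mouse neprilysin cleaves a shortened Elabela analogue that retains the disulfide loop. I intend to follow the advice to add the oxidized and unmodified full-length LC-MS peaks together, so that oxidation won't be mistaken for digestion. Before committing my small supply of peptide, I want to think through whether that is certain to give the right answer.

The counting is sound, since an oxidized chain that hasn't been cut belongs with the uncleaved material. It also holds whatever causes the oxidation, because I measure both forms in the reaction itself. What isn't guaranteed is that they give similar signals per mole. If the oxidized form responds more weakly, my total will sag without any cutting, and if it responds more strongly, the total will climb. My procedure needs to test for that.

I'll begin with full scans, m/z 300–1200, at zero and two hours. Human Elabela-32 with rat neprilysin can approach half oxidized in that time while showing no cleavage, but I have a different peptide and enzyme, so these scans will tell me how much I face. I'll look for fragments and for ions shifted by 16/z per oxygen, z being the charge.

Next I'll make sure the heavier species really is uncut. Hydrolysis within the loop adds 18 Da while the disulfide holds the pieces together, and at high charge that sits close to a 16 Da gain. Including it would hide real cleavage. If the assignment is ambiguous, I'll reduce a sample and see whether it separates into pieces.

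Then I'll record both full-length forms in every aliquot, divide their combined area by the internal standard area, and scale the result to time zero.

Finally I'll plot that total beside the oxidized share. If it drifts as oxidation increases and full scans reveal no fragments, my first move will be to try calibration with an oxidized standard and see whether the drift goes away.

An enzyme-free correction offers no shortcut, as I'd first need parallel incubations, promptly scanned, showing equal rises in oxidation.

I'll go ahead with the sum. A steady total without fragments goes down as no detectable cleavage, and a shrinking total with growing fragments goes down as cleavage.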